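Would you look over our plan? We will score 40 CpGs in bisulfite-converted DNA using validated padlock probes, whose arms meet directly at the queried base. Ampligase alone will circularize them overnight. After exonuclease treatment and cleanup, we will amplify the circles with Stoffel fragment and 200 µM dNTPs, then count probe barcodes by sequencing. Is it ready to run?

That much substrate made me pause, because feeding a reaction heavily can favour competing products. A rich mineral bath, for instance, can cover teeth in disordered deposits instead of aligned enamel, probably through spontaneous precipitation.

When Stoffel fragment fills a probe's gap before Ampligase seals it, more dNTP can likewise mean fewer inserts. The cause is unproven and labs' results are mixed, so people doing that should start at 5–50 nM for 16 hours near 50 °C and check insert fraction and coverage.

That problem needs synthesis during circle formation. Your arms abut, so there is no gap to fill, and polymerase and nucleotides arrive only after the circles are sealed and the linear probes digested. Keep the usual 200 µM for your PCR and go ahead.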